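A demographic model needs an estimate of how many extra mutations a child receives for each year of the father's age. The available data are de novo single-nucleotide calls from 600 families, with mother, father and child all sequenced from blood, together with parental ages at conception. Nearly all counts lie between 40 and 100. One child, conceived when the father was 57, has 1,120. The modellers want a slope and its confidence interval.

The count of 1,120 is far beyond what age can produce, and its position among older fathers gives it strong leverage on the slope.

Consider how a count arises. Children inherit from gametes, but we compare them with parental blood. Therefore, calls = true mutations + inherited alleles missed in blood.

Suppose a fraction f of a parent's blood cells has deleted a segment of the transmitted haplotype. Each allele there survives in 1 − f copies per cell, out of 2 − f, giving a read fraction of (1 − f)/(2 − f). At f = 0.95, that is about 0.05. The parent can be called homozygous reference at acceptable depth, while the child is a convincing heterozygote.

This error is confined to the deletion, which gives the procedure. Plot the child's calls along the chromosomes, check any cluster for depleted parental heterozygosity, and mask an affected region to see whether the remainder suits the parents' ages. Drop the trio if it is artifactual, then fit an identity-link negative binomial model: expected count = b0 + b1 × paternal age + b2 × maternal age. Recheck outliers before reporting b1 and its interval.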